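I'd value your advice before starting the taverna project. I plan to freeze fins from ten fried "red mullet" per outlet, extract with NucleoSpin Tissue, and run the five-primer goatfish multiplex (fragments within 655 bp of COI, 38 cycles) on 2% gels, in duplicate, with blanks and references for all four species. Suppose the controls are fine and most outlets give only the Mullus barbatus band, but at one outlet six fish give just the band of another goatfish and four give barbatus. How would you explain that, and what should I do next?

The obvious reading is that this outlet serves a mixture, with six of the ten fish belonging to another goatfish species.

Could frying have misled you? Heat fragments DNA, and oil or batter can carry inhibitors, but those would give faint bands or empty lanes. They wouldn't create another species' priming site. Losing a longer barbatus product could only leave a different band if there were other DNA or mispriming to produce it, and your references behave properly. Fried fish from the same kitchen also give clean barbatus bands. Fragments this short from abundant mitochondrial DNA usually survive frying, and here every fish has amplified.

Next I'd sequence COI from the six and a couple of the barbatus for the record, resample the outlet on another day, and ask for supplier invoices. Check the permitted trade names before calling it mislabelling, since "red mullet" can include M. surmuletus, and the fish alone won't tell you who made the swap. The species result holds, and that outlet served two different goatfishes under one name.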